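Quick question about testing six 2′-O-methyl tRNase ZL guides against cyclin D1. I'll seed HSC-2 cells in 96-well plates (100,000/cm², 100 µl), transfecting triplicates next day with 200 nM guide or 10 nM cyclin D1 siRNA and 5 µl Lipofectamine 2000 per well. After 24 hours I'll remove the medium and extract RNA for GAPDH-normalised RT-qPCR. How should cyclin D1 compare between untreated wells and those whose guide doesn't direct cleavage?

If I imagine this screen giving a wrong answer, it is one where the siRNA lowers cyclin D1, GAPDH amplifies acceptably, and several guides appear to work without cleaving anything. What all those wells share, and untreated wells lack, is the lipid, so I need to check its dose.

A 96-well transfection normally uses roughly 0.2–0.5 µl of Lipofectamine 2000. At that level I'd expect only modest stress. Here it is 5 µl in about 100 µl, or ten to twenty-five times as much, on roughly 32,000 seeded cells for 24 hours. That is a volume suited to a six-well plate, and I'd expect substantial membrane damage, rounding, detachment and death.

Would GAPDH normalisation rescue it? Removing the medium discards detached cells, and GAPDH roughly corrects for having fewer left. It cannot correct for the survivors' condition. Cyclin D1 expression depends on growth signalling and adhesion, and commonly falls in stressed or arrested cells, so it is likely to drop relative to GAPDH. The siRNA wouldn't expose this, because a decrease is exactly what I expect from it. The artefact could easily rival a real guide effect, although I can't calculate its size.

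So I expect wells with a non-cleaving guide to show lower normalised cyclin D1 than untreated wells, with reduced RNA yield and later GAPDH Ct values, possibly to the point of unreliable measurement. I'd first check whether 5 µl means neat reagent or a diluted mix. If it is neat, I'd titrate about 0.1–0.5 µl per well and choose a dose that preserves viability and cyclin D1 while the siRNA still works. I'd then include lipid-only wells and judge all six guides against a non-targeting 2′-O-methyl oligonucleotide at 200 nM with the same lipid dose.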